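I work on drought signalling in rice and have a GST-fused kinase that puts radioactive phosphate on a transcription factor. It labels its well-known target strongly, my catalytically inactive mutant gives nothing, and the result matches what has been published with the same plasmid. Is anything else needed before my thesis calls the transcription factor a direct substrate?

Yes, you need to see it happen without GST. Fusion preparations can gain substrates while retaining normal activity on known targets. An inactive mutant loses both kinds of activity, and anyone using that plasmid could share the artefact.

Cleave part of your stock, purify away tag and protease, and compare it with mock-treated stock on both proteins. Match enzyme molarity, timing and exposure within the linear range. Calculate transcription factor signal over known target signal, each minus background. A steady ratio supports direct phosphorylation in vitro. Selective loss of transcription factor labelling means you should report a fusion-dependent activity.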